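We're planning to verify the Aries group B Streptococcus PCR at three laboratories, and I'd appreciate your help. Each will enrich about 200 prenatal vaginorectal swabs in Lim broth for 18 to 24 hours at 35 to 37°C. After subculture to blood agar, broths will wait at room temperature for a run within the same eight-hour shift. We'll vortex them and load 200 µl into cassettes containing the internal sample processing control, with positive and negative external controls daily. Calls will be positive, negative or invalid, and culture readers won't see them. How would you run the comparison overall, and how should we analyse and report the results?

Let's follow one broth along the bench. Could the wait turn it negative? After enrichment, GBS is usually orders of magnitude above the detection limit, and PCR also detects dead cells. We would need to lose nearly all the target DNA within eight hours, which is implausible, so logging the times is enough.

Our reference deserves more attention. Blood agar can miss nonhaemolytic or overgrown GBS, and even a few misses would lower apparent PCR specificity. We should therefore identify suspicious nonhaemolytic colonies too, and reincubate negative plates to 48 hours.

With that, we can run the comparison as planned, using consecutive specimens and acceptance criteria set beforehand. We build a two-by-two table against culture for each site and overall, reporting sensitivity and specificity (or positive and negative agreement) with 95% confidence intervals. At roughly 20% carriage, we would have about 40 positives per site and 120 overall, so the pooled estimate will be the most informative. We repeat invalids once, report initial and final invalid rates separately, and repeat runs with failed external controls. We investigate discordants by reculture and an independent PCR, reporting those findings alongside the unchanged primary table. We should expect high agreement, with most discordants being PCR-positive and culture-negative.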